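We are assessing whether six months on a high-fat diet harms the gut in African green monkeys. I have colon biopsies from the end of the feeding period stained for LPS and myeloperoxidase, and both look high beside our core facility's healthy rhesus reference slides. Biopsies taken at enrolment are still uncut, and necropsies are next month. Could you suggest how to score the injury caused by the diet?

Scoring against healthy reference slides is customary, but rhesus references could make normal green monkeys look injured. Even with intact epithelium and virtually no LPS in peripheral nodes, their colons can stain like those of some SIV-infected rhesus. That baseline is thinly documented, so cut your enrolment biopsies, stain both time points together, and calculate each animal's change in percentage positive area. Use claudin-3 to measure the fraction of epithelial length broken, and collect axillary nodes for LPS and E. coli staining. Conclude barrier failure when a rise accompanies breaks and distant spread.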